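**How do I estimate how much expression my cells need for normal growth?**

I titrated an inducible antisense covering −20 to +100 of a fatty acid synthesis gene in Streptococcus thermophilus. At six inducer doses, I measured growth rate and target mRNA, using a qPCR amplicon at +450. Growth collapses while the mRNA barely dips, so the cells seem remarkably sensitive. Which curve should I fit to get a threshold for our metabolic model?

Check your expression axis before fitting anything. Antisense can deplete its binding site while sparing downstream RNA, so that slight dip could hide a large knockdown and distort your threshold.

Remeasure every dose with one primer inside the targeted region, near +20, and one outside, near +180. This pair reports continuity across the site without amplifying the antisense or plasmid. Plot growth against 2^(−ΔΔCt), normalized to your reference gene and uninduced culture.

Results differ among labs, so compare both amplicons yourself. If they agree, position isn't the explanation.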